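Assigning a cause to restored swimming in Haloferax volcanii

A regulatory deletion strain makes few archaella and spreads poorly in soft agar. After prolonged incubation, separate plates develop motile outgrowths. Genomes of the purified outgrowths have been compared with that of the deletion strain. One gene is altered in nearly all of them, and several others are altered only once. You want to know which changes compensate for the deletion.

Do not rank genes by hit count yet. An expanding edge selects for faster spreading in general as well as for overcoming the defect. General adaptations can pile up in one gene while suppressors scatter across a pathway.

1. Inoculate independent wild-type colonies, matching medium, temperature, lighting and duration. Purify their edges identically, even if they look normal.
2. Sequence at least two of these isolates and their unselected parent. Freezer stock alone cannot reveal what the plates select.
3. Subtract each parent's variants from its descendants, checking for large deletions too. Treat genes hit in both backgrounds as probable assay adaptations, even when the substitutions differ.
4. Group the remaining changes by operon and pathway, favoring those that could restore archaellum production.
5. Rebuild the candidate and the shared change, separately and together, in the unselected mutant. Score spreading before new outgrowths arise.

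The evidence for this problem is limited and comes from bacteria, so let your controls show whether it applies here. If they are ambiguous, sequence just the recurrent gene in more wild-type edge isolates.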